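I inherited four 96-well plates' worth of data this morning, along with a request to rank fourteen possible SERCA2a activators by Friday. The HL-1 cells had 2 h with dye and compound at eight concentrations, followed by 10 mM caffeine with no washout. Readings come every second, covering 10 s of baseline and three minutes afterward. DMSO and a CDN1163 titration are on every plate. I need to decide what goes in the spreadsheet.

My first instinct is to call the top CDN1163 dose 100%, but that compound does two things. Besides raising the peak, it can drag half-decay from a few seconds toward a minute as the dose climbs. With RyR2 held open, decay mostly reports the Na⁺/Ca²⁺ exchanger, and a SERCA activator need not change it. Slow clearance inflates area and perhaps the peak, so cleaner compounds could look unfairly weak.

I therefore need two columns for every well. The first is 100 × ΔF / that plate's mean DMSO ΔF, with ΔF being peak minus baseline. The second is the time from peak to baseline + ΔF/2, entered as a lower bound if the trace never gets there.

I'll plot both against dose and flag half-decays above twice DMSO, adjusting that unvalidated threshold to my replicates. I'll rank unflagged responses by maximal amplitude, adding EC₅₀ where they plateau.

CDN1163 will just show that each plate responded. Its slowing is only narrowly documented, so I'll check its size here, and I won't claim exchanger inhibition without measuring it directly.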